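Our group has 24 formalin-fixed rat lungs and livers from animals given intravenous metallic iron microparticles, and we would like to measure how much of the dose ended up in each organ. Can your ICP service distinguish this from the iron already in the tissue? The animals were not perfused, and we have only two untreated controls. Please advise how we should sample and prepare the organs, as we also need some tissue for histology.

ICP measures total iron, so it cannot distinguish your particles from native iron unless they are isotopically enriched or contain a distinctive second element. The dose can be estimated as the excess over controls, but variable retained blood and only two controls make that uncertain. A rat liver contains on the order of a milligram of iron, so several extra milligrams should show, whereas tens of micrograms will not. Lungs have a smaller total background.

I would prepare them as follows:

- Blot and weigh each whole organ, and cut it with ceramic or plastic tools.
- Take histology slices from consistent positions in each lobe, then reweigh. Perls' staining alongside an unstained section will help locate particles.
- Submit all the remaining lung, and ideally all the remaining liver, for drying and acid digestion, since particles lodge unevenly and settle in homogenates. Results can then be scaled to the whole organ.
- Include the original powder, dose records, and samples of used and fresh formalin, because iron can leach during storage.

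Start with both controls and two or three treated animals, and add matched, unperfused controls to reach five or six if possible. If the excess is lost in the background, magnetometry is the better method, as metallic iron is far more magnetic than tissue iron. Keep the other organs undigested until you know.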